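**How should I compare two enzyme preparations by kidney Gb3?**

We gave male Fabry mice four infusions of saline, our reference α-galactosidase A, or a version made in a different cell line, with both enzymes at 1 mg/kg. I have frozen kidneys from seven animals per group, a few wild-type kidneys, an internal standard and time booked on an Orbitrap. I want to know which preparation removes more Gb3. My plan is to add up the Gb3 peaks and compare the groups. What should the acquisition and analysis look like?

**Best answer**

Compare the enzymes on the non-hydroxylated Gb3 sum. Mouse kidney also stores Gb3 with one or two extra ceramide hydroxyls, and those forms barely respond to infused enzyme. Expect them to hold the total at roughly half the saline level. If 50 units out of 100 cannot move, enzymes leaving 4 and 12 responsive units give totals of 54 and 62. A threefold difference then looks trivial.

1. Acquire all three classes, covering about C16 to C26 and the unsaturated forms. Scan positive ions over m/z 750–1600 and extract protonated species at 2 ppm. Ordinary d18:1/16:0 Gb3, neutral mass 1023.67, counts as non-hydroxylated, and each extra hydroxyl adds 15.9949 Da. If you use sodium adducts, remember that potassium adducts imitate that shift within 0.021 Da.
2. Build a fixed species list from pooled saline and treated extracts. Assign classes by structure before looking at group differences.
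3. Quantify each species against your internal standard, divide by protein, and calculate three class sums per mouse.
4. Take natural logs of the non-hydroxylated sums. Calculate the difference between the enzyme group means and its confidence interval, then exponentiate to obtain the geometric mean ratio and its limits.
5. Report 100 × treated/saline for each class and the total. The hydroxylated material is still storage, so it belongs in the report.
6. Check that both hydroxylated classes stay near saline levels, since a decrease would be a finding. Also regroup by chain length and unsaturation to see whether hydroxylation explains the response best.
7. Use your wild-type kidneys as the baseline. If both enzymes bring the responsive class down that far, you need a lower dose to rank them.

The evidence is limited to small, short-term work in males. Sharper discrimination is expected from the arithmetic but remains unproven, so do run those checks.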